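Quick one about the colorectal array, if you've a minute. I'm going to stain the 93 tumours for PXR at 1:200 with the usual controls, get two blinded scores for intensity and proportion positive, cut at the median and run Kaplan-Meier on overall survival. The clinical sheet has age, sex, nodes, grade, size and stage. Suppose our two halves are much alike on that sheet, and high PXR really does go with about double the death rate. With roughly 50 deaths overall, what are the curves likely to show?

The first thing I'd consider is whether high PXR simply marks older patients or more advanced tumours. To produce a doubling of the death rate by itself, that would need a substantial imbalance in a strong predictor such as stage. Your halves are much alike on those features, so it is an unlikely explanation here. Unrecorded factors could still matter for whether PXR causes the difference, but you're asking about association.

Then there's what PXR goes through before you see it. It sits in tissue that loses its blood supply, waits for formalin, gets cross-linked and later oxidises slowly on a cut section. Some epitope will be lost, unevenly between blocks, and tumours near the median may change sides. That would mostly blur a difference, and it would need to scramble many scores to erase one. With fresh sections stained together and working controls, I see no particular reason to expect that.

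What mainly sets the clarity of the result is the number of deaths. With 50 split between equal groups, the standard error of the log hazard ratio is roughly 0.28. A doubling is 0.69 on that scale, or about 2.45 standard errors, which gives roughly 70% power at the usual two-sided 5% level.

So you'll most likely see the curves separate, with the high-PXR half falling faster and having about half the median survival if the hazards are fairly steady. As a rough picture, expect about 30 deaths in the high group and 20 in the low, with survival near 35% when the low group is near 60%. An observed hazard ratio of 2 would have a 95% interval of about 1.15 to 3.5 and a log-rank p of around 0.01 to 0.02. The tails will be ragged, and about three times in ten a cohort this size would miss significance despite the real effect.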